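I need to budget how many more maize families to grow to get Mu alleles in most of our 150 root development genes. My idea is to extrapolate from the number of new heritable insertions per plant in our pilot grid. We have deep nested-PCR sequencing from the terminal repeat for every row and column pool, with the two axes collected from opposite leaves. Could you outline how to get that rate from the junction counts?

Your budget depends on counting insertions correctly. Requiring two junctions or a standard abundance would understate the rate and inflate the planting, because PCR recovers some genuine junctions barely or never. Recovery is consistent for each insertion, so rely on its appearance in both leaves. Add reads from either end, correct for pool size, and count sites above the background of unrelated pools in exactly one row and one column. Divide by the number of plants sampled. Before extrapolating, verify transmission for a subset that includes low-count and one-ended sites.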